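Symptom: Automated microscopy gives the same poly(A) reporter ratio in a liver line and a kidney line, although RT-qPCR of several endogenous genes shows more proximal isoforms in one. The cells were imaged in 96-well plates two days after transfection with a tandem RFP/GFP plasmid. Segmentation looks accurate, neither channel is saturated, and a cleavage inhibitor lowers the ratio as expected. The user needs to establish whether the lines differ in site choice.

**Likely cause.** A transiently delivered reporter can conceal differences between lines, whichever instrument reads it. The inhibitor control shows only that the reporter detects inhibition.

**Remedy.** Integrate the construct. Do not assume that using less DNA or analysing equally bright cells will do the same job.

1. Prepare doxycycline-inducible piggyBac versions with and without the proximal site, providing rtTA and a selectable marker.
2. Introduce each with transposase into both lines. Keep three independent polyclonal pools apiece to average over insertion positions.
3. Passage under selection for around a fortnight. Confirm plasmid loss by inducing an unselected no-transposase culture, which should show no signal.
4. Induce the pools side by side and image once the ratio plateaus, at about 48 hours.
5. After background subtraction, find each pool's median log2(RFP/GFP) among RFP-positive cells. Deduct that line's no-site value. Larger scores indicate more proximal cleavage.

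**Verification.** Using pools as replicates, check that the direction matches the RT-qPCR panel. This remedy rests on little evidence and its mechanism is untested, so no correction factor exists for the old images.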